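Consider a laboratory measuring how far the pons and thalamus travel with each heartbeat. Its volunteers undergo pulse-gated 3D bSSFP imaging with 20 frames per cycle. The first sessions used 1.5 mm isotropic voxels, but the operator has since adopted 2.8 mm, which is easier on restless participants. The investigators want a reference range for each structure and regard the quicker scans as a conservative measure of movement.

The customary approach is to equalize matrix size and smoothing, then treat coarse estimates as lower bounds. With phase-based optical flow, the error can run the other way: beyond about 1.8 mm, displacement may be overestimated despite that matching. The algorithm infers motion from intensity, and brightness variation in voxels straddling the pons and surrounding fluid may be interpreted as travel. This mechanism is only suspected, and support for the bias is qualitative, so no rescaling can be prescribed.

The laboratory should therefore return to 1.5 mm for everyone. Before admitting any 2.8 mm data, it should image one person twice at each resolution and see whether the protocols differ by more than the repeats do.

Analysis begins by padding all volumes to one matrix so that they share filters. Record the spacing, which changes with k-space padding but not image padding. Decompose every frame with a complex steerable pyramid of six orientations, giving responses R, amplitudes A and phases φ. Concatenate five copies of the cycle and filter the phase changes Δφ to the first four heart rate harmonics. Obtain ∇φ = Im(conj(R)∇R)/A² by differentiating the demodulated response and adding back the carrier analytically. Then minimize Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels and a Gaussian window W, and express the displacement u in millimetres.

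Begin with σ = 6 mm, here four voxels, and enlarge it until the field is stable. Retain levels and bands that look coherent when amplified individually, and hold these choices constant. Exclude structures moving beyond 1.5 voxels, such as the basilar artery, where linearity fails. Note heart rate and any global flicker, since both affect amplitude. The resulting range describes apparent displacement and needs checking against DENSE or integrated phase-contrast velocity.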